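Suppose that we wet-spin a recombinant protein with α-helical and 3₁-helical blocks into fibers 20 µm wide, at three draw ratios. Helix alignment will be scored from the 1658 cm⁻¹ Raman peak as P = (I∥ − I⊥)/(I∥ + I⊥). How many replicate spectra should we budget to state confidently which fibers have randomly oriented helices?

Before counting replicates, ask what is being replicated. This score is one number standing for two different components. Whenever components respond differently, one can mask or offset the other, and repetition merely makes the misleading total more precise. Plant pathologists meet this when a resistance gene relieves yellowing but leaves curling: an overall disease score understates the protection, however many plants are scored.

In our fibers the components actually oppose each other. Calculated amide I values are about +0.7 for axial α-helices and −0.7 for axial 3₁-helices. Comparable contributions would give nearly zero, and we might conclude that drawing aligns nothing. Such cancellation has been inferred in only one silk, so for this protein it is a suspicion to test.

Begin with a pilot covering 1150–1750 cm⁻¹. Fit both polarizations jointly, and obtain P at 1266, 1241 and 1416 cm⁻¹ as well. Estimate uncertainty from replicate spectra and about 15 refits with perturbed starting values, then choose the replicate number to suit the least certain band. Clear polarization at 1266 and 1416 cm⁻¹ would indicate orientation despite a flat amide I. Report "consistent with random" only where every helical band is tightly bounded near zero.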